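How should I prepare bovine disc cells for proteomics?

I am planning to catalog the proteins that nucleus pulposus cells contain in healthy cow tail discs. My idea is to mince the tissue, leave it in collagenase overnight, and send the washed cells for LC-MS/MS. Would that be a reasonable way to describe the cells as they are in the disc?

Test it first. Chondrocytes from osteoarthritic human knees change their proteins during overnight digestion, ending with roughly a hundredfold more HMOX1 than cells fixed beforehand. That is not established for cow discs.

Split tissue from three or four animals. Fix half before digestion (0.1% paraformaldehyde, 2 hours, 4°C, then a PBS wash) and half afterward. Blot equal cell numbers for HMOX1 and your targets. Keep your digest for matching targets if early fixation greatly lowers HMOX1. If HMOX1 matches too, check against undigested tissue. For consistent target differences above 1.5-fold, fix first and confirm in undigested disc.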